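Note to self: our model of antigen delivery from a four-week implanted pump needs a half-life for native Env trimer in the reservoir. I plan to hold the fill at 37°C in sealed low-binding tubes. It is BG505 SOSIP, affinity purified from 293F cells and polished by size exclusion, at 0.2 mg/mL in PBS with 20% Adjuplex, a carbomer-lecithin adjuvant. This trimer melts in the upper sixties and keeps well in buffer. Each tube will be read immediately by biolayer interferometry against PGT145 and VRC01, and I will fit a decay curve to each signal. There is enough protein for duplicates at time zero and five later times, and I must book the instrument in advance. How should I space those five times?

The pump runs for four weeks, and a trimer that melts in the upper sixties and keeps well in buffer suggests roughly weekly sampling. However, that stability describes protein in buffer, whereas this fill contains 20% Adjuplex.

Carbomer is a cross-linked polyacrylic acid, so besides acting as an adjuvant it presents a dense array of negative charges, probably in large excess over protein at 0.2 mg/mL. The trimer apex is positively charged, and PGT145 recognises it with an acidic loop. Polymer binding could mask that site or loosen the contacts that hold the apex closed. Carbomer may also lower the pH if the PBS is overmatched, and lecithin offers an interface that could stabilise opened protein. Native trimer might therefore disappear within hours or days at 37°C, despite the high melting temperature.

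VRC01 can bind open trimers and separate protomers, so its signal may persist while PGT145 binding falls. The PGT145 curve must drive the spacing. If it had already reached the floor by a first sample on day seven, I would have only an upper bound on the half-life. Yet the trimer may tolerate the adjuvant, so I still need a point at the end of the pump's life.

Sealed low-binding tubes make evaporation and wall losses minor concerns. Affinity purification and size exclusion should leave little protease or starting aggregate, and immediate reading avoids storage damage. Viscosity and polymer on the sensors could depress responses, but with identical dilution that should be a fairly constant offset. Instant masking is more troublesome, because it would already be present at time zero.

I will book 1 hour, 6 hours, 24 hours, 5 days and 28 days, reading time zero straight after mixing. My one precaution is to run a small portion of adjuvant-free stock at each session, to reveal any immediate loss and track sensor variation. I am only moderately convinced that decay will be fast, but quite confident in this spacing, which brackets half-lives from hours to weeks at a modest cost in precision if decay is slow.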